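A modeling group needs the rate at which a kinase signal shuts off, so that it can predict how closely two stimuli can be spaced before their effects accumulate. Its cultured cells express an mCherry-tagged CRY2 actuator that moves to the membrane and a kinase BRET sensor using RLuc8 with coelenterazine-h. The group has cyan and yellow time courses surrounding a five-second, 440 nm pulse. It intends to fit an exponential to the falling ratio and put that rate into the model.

The fitted rate describes signaling only if the ratio does, so begin with the photons. Let C(t) and Y(t) be the background-subtracted intensities that an undisturbed sensor would emit. The desired ratio is R(t) = Y(t)/C(t).

Light near 440 nm can temporarily suppress emission from RLuc8 with coelenterazine-h. Call the fractional losses c(t) for cyan and y(t) for yellow. The detector receives C(1 − c) and Y(1 − y), which gives

R_measured = R × (1 − y)/(1 − c).

The extra factor disappears only when the losses are equal. Cyan loses more, so the ratio rises. For small losses,

R_measured ≈ R + R × (c − y).

The second term appears at the pulse and fades within about two minutes. Even a constant R would thus seem to activate and shut off. An exponential fit would blend reporter recovery with kinase shutoff, and the predicted stimulus spacing would inherit the error.

The remedy is to make c and y negligible while still activating CRY2, which remains responsive at wavelengths longer than its peak.

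1. Record again with one 100 ms pulse at 490 nm, filtered to exclude light near 440 nm. This change matters most.
2. Select fields by mCherry to avoid early activation.
3. Begin at 55 µW/cm², for a dose of 55 × 0.1 = 5.5 µJ/cm². Use the smallest dose that dependably produces membrane recruitment.
4. Apply that pulse to cells with sensor and substrate but without CRY2. Their R should be constant, so undisturbed channels and a flat ratio show that the extra factor is near one. This check is necessary because the settings rest on limited HeLa evidence.
5. Fit the new falling phase to R(t) = R_baseline + A × exp(−kt), check that an exponential describes it, and pass k to the model.

If the old recordings must be used, measure recovery in sensor-only cells under the original pulse and exclude the affected frames. If most of the decay lies within those frames, the recordings cannot supply k.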